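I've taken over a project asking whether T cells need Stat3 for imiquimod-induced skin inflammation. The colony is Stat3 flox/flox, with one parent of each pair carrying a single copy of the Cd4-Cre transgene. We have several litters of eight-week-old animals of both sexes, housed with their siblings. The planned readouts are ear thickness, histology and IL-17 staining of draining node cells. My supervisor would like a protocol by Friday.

The essential step is to compare Cre-positive flox/flox mice with their co-housed Cre-negative littermates, treated together and measured blind. That matches background, age and microbiota, all of which can affect this response.

Is there any reason to avoid intact animals? There would be with the OX40-Cre knock-in, which also recombines extensively in healthy epidermis and hair follicles. I would then have to assume Stat3 was lost from keratinocytes too, and move marrow or T cells into Cre-negative hosts. But this colony carries Cd4-Cre. That concern belongs to a different driver, so it gives me no reason to build chimeras. I'll use the ordinary design.

1. I'll genotype ear punches for Cre and the floxed and deleted alleles, sampling the ear that won't be measured. Healthy skin contains relatively few T cells, so a strong deleted band would prompt the usual check for inherited deletion.
2. I'll confirm loss of STAT3 in sorted T cells from spare animals, with B cells for comparison.
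3. I'll set group sizes from the variability of our ear measurements, balance sexes and litters, and randomize each genotype to imiquimod or control cream.
4. A colleague will code the animals. I'll record baseline thickness, apply the same dose daily under our approved protocol, and measure ears and body weight before each application.
5. At the endpoint, I'll fix the ears for histology and restimulate draining node cells for IL-17 staining, gating alpha-beta and gamma-delta cells separately.
6. I'll analyze thickness over time with each mouse as the experimental unit, testing whether genotype changes the response to treatment.

Cd4-Cre acts during thymic development, affects both CD4 and CD8 cells, and spares most gamma-delta cells. I'll therefore report any difference as a role for Stat3 in alpha-beta T cells, without claiming that it is specific to activated cells. The existing litters can go ahead.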